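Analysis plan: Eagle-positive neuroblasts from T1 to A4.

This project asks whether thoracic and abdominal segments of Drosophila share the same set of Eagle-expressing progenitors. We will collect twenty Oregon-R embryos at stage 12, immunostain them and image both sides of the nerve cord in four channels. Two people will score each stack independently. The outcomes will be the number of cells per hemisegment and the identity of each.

We will stain for Eagle, Msh, Engrailed and Deadpan. Among Eagle-positive, Engrailed-negative neuroblasts, NB3-3 will be defined by absence of Msh. Map position would mislead us, because in the thorax an additional Msh-positive cell, provisionally NB3-4, takes the expected site and NB3-3 lies immediately lateral to it.

Expected totals are therefore five per thoracic hemisegment and four per abdominal hemisegment, glioblast NB6-4 included. Thoracic counts of four will prompt a search for missed or merged nuclei. Since evidence for the additional cell is limited, we will report how frequently we detect it.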